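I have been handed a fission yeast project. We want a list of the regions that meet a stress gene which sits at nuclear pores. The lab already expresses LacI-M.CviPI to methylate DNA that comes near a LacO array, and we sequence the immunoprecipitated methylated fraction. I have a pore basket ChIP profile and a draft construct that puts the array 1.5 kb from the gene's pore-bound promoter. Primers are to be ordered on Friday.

The insertion site needs thought first. Hugging the promoter feels natural, but DNA held at a pore probably moves little, so the enzyme would visit few places. In budding yeast, an array within about 3 kb of the attachment finds several-fold to over tenfold fewer distant partners than one 6–9 kb away. I need a broad list, so I want some slack.

I will measure from each possible insertion to the nearest basket peak on both sides and pick one with about 8 kb of clearance. That spacing is untested in fission yeast, so I will build the 1.5 kb version too and process the two together.

Both need weak induction and an enzyme-only control. I will count reads per nucleosome-depleted region, keep gains with log2 fold change above 0.7 and adjusted P below 0.05, and tally those beyond 30 kb or on other chromosomes.

I must not let strong methylation around the array reassure me, because it says little about reach. If local signals match and only the offset strain gives a long list, placement is my leading explanation.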